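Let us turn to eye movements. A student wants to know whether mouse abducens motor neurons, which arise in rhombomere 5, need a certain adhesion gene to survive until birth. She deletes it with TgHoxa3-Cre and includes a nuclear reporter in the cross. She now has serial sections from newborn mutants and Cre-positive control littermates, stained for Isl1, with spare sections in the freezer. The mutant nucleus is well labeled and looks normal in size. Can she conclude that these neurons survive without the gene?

When would we distrust a normal-looking mutant made with this line? We would distrust it if the neurons might come from caudal rhombomere 6, because the transgene misses that region. Such cells would keep their gene, and we would need MafB-Cre to reach them. But her neurons come from rhombomere 5, which TgHoxa3-Cre covers. She has a suitable driver, and she can analyze this like any other conditional mutant.

First, she codes the slides so that she cannot tell the genotypes. She finds the abducens nucleus by its position and its Isl1 staining, and she samples its full length at the same section interval in every pup.

Second, she measures recombination. For each animal, she divides the number of abducens cells positive for both reporter and Isl1 by the number positive for Isl1. She wants a value close to one, since mosaic recombination could hide an effect.

Third, she confirms that the gene itself is disrupted. A reporter and a floxed gene need not recombine equally well, so she takes her spare sections and looks for the protein, or for the deleted part of the transcript. It should be gone from the mutant neurons.

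Fourth, she counts the motor neurons and obtains one estimate per pup. She compares mutants with littermates and reports the difference with a confidence interval. Remember that her sample size is the number of animals, however many sections she cuts.

If the gene product is gone and that interval excludes any meaningful loss, then yes, she can conclude that abducens motor neurons survive to birth without this gene. Whether their axons reach the right muscle would take another experiment. For the question she asked, the cross she already has is enough.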